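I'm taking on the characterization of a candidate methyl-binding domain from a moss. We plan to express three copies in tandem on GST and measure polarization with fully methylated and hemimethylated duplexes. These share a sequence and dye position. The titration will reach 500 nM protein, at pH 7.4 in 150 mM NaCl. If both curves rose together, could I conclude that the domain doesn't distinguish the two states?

The obvious objection, that sequence or label placement might offset a real difference, falls away because the probes are matched in both. What gives me pause is that I'd be judging one domain by the behaviour of a chain of them. When binding units are joined, their individually feeble attractions to any oppositely charged surface can become a firm grip. A preference for one small chemical group may then vanish from view.

My duplexes offer that chain identical stretches of negative backbone. Overlapping curves could therefore reflect the construct and buffer, and I'd be writing off a selective domain as an indifferent one.

Tandem GST-MBD1 can behave this way, probably for that electrostatic reason. It can show almost no preference at 150 mM NaCl, yet resolve these two states at 400 mM with 1.5 µM protein, three times my planned maximum. Even for MBD1, labs get mixed results, so for the moss protein this is only a suspicion, and the numbers may not transfer.

To test it, I'll run both probes at 150, 250, 400 and 500 mM NaCl, extending the protein to several micromolar because salt weakens binding. I'll fit both dissociation constants each time. If charge is hiding a preference, their ratio should grow with salt while the favoured probe still nears saturation. If the curves stay together throughout, I'll report no detectable preference for this construct across that range.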